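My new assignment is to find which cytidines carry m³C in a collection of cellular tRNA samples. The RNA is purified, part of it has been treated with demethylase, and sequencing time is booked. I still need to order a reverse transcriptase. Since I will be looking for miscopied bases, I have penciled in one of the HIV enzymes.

What supports that choice? HIV-1 RT is generally sloppy and RT-1306 handles m¹A, but neither fact tells me about m³C. There, ProtoScript II tends to stall less than HIV-1 RT and misincorporate slightly more than either, M-MuLV parentage notwithstanding. I will start with it, in its supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C. The ranking is thinly supported across sequences and buffers, so I will check a synthetic m³C oligo, dividing mutated read-throughs by everything that reaches the site, stops included.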